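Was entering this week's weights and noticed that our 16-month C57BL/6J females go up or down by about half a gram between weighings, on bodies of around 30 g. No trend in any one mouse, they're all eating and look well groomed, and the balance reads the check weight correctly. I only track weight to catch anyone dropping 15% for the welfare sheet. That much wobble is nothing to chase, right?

Right, there's nothing to chase. Half a gram is under 2% of a 30 g mouse, and a recent meal, a drink or a full bladder easily accounts for that. Your 15% limit is about 4.5 g, or a fall to roughly 25.5 g, so the wobble won't hide it or trigger it by accident.

Carry on as you are, weighing at about the same time of day when you can. It's handy to put each mouse's own cutoff beside her baseline on the sheet, so you can check it at a glance. I'd only look more closely at one that falls over three successive weighings or drops a couple of grams at once.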